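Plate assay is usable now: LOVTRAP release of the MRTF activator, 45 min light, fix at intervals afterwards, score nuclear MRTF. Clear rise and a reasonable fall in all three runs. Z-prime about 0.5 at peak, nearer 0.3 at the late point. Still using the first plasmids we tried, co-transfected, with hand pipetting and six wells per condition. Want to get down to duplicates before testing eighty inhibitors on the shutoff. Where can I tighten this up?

My best bet is to replace co-transfection with a stable, sorted line. Variable anchor-to-cargo ratios leave some cells active in the dark and others unable to recapture fully, which particularly hurts the late point.

1. Check your existing images first. Bin cells by cargo expression, and anchor if tagged, then recalculate Z-prime. If a narrow gate helps, expression is the problem. Row or edge patterns point to handling or illumination instead.
2. Check the anchor before committing to a line. Plain TOM20-LOV2 can aggregate and recapture some cargoes poorly, and a reasonable average fall can hide cells that never reset. If late images show aggregates or cargo still in the cytosol, try inserting moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2, and use a far-red nuclear stain. Recheck individual cells after your full 45 minutes of light, as many may still fail. If recapture is already complete, keep your anchor.
3. Make a lentiviral pool with anchor in excess, sort for modest cargo, and grow it in the dark. If time is short, try anchor-to-cargo DNA ratios of 2:1, 4:1 and 8:1, then transfect in bulk and replate.
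4. Tighten the timing, since errors matter on a falling curve. Add concentrated formaldehyde directly to 4 percent final with a multichannel or dispenser, using one plate per time point. Work under red light and keep plates warm, because cooling slows recapture.
5. Standardise density and overnight starvation in about 0.3 to 0.5 percent serum, as MRTF responds to both. Avoid late medium changes, fill outer wells with buffer, and check light uniformity.
6. Score the median nuclear-to-cytoplasmic ratio from several hundred gated cells per well. Choose the earliest time when vehicle wells are 80 to 90 percent recovered.

Check which controls define your late Z-prime, too. Against dark wells, it naturally drops as shutoff succeeds. The relevant window is normal versus blocked shutoff, so compare vehicle with continued light or leptomycin B. You may already be closer than 0.3 suggests.

Go to duplicates once that comparison reaches about 0.5 on two separate days, placing them on separate plates with eight to twelve wells of each control and matched DMSO. Add inhibitors at light off so they can't alter the rise, or include a peak plate if they need preincubation. Retest hits in the dark to catch compounds that raise nuclear MRTF by themselves. Confirm that cargo returned to mitochondria in hit wells, since failed recapture mimics blocked shutoff. If you stay near 0.3, quadruplicates are still only 320 compound wells.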